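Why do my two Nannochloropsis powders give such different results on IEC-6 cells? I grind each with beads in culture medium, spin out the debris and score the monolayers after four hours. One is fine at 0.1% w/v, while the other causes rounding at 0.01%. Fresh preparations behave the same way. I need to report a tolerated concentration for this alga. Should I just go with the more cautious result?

First remake both extracts from washed biomass. Producers leave different amounts of growth medium on their algae, and washable material can shift the apparent limit anywhere from slightly to orders of magnitude. Your spin comes too late, because dissolved residue stays with the extract.

Gently mix 1 g of powder into isotonic medium to make 10 mL. Use the slowest spin that pellets it, save the liquid and repeat. Make up to 10 mL again, grind at 4°C, check breakage and clear at 200 × g for 10 minutes. A tenfold dilution is now 1% w/v. Run tenfold steps down to 0.0001% for four hours, alongside your old extracts and equivalent dilutions of the washes, then refine.

Wash again if the final wash damages cells. Also check whether much protein or pigment escaped, since that could explain an improvement.

Don't let a normal osmometer reading dissuade you. Even pure NaCl at 0.01% adds only about 3 mOsm/L, so your damage isn't bulk osmotic stress. The actual culprit is uncertain, so report washed and unwashed limits separately.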